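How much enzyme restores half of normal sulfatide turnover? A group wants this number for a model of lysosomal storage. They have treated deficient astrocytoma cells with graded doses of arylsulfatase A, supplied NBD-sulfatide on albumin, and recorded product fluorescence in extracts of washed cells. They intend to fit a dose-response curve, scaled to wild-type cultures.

Only washed cells were extracted, so the data describe retained product. Let U be the substrate internalized, f the fraction degraded, and e the fraction of product exported. The cells then contain U × f × (1 − e), while the medium contains U × f × e.

At low doses f is small, and the other factors decide whether anything is detectable. Because e is large, cell extracts lose most of the signal and leave the lower curve poorly defined. It follows that the medium must be assayed.

The remaining factor is U. Anionic sulfatide probably forms positive, surface-binding complexes with FuGENE HD, which delivers about three to four times what albumin does. Support for that figure is slim, so compare uptake per milligram of protein and viability locally.

Accordingly, give each 35 mm dish 5 nmol NBD-sulfatide in 1.5 µL methanol, premixed with 1.5 µL FuGENE HD. Load for 6 hours at 37 °C, wash, and collect fresh medium after 18 hours. Extract it on C18, separate the products by thin-layer chromatography, and fit their amounts against dose.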